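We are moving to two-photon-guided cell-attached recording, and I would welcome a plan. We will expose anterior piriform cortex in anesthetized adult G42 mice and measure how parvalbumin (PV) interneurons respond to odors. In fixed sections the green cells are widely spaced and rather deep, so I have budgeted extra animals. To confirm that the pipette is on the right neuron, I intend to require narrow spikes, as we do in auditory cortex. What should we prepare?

Establish what those green neurons are before ordering more mice. When labeling thins out or shifts layer, a line may be marking a different cell type. In piriform slices, G42 cells are adapting neurons of roughly 450 MΩ, with 1 ms spikes and peak rates near 70 Hz. Your narrow-spike rule could reject correctly targeted cells, and dropping it could attribute their odor responses to fast-spiking PV neurons.

1. Count labeled somata by layer and compare them with PV immunostaining or a PV-Cre reporter. A much smaller population concentrated in deep layer 3 and the endopiriform area is the warning sign.

2. Make whole-cell slice recordings at your animals' age, since cell-attached recording cannot give input resistance. Choose increments as the desired voltage change divided by resistance. Use 5–10 pA for passive properties and about 10 pA around rheobase. Sampling at 20 kHz handles the broad spikes, but go faster for fast-spiking controls.

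3. Patch green neocortical neurons in those same slices. If they produce the usual 0.4 ms spikes at around 200 Hz, your preparation is unlikely to explain slow piriform cells.

4. Record piriform PV-Cre neurons as the local benchmark. For every cell, measure resistance, time constant, rheobase, half-width, maximum rate, sag, last-to-first interspike interval ratio and interval variability. Z-score each measure across cells and cluster with Ward's method. If G42 cells group apart, they cannot stand for the PV class.

5. Stain for PV, and use PV-Cre animals for the odor experiment if PV cells in general are your subject. Set the waveform criterion from identified cells recorded in cell-attached mode, because intracellular widths do not transfer directly.

The piriform figures are thinly supported and come from juveniles, and PV expression in these G42 cells is unsettled. Your adult slices and staining will show how well the figures apply.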